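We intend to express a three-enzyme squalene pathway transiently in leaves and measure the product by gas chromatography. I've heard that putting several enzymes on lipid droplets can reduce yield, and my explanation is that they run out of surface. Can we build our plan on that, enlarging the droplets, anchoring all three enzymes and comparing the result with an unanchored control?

A gain over that control could be mistaken for proof that enlargement worked, even if one anchor would have done better.

Let U be the unanchored yield, B the best single fusion's yield and M the combination's. Your comparison measures M − U = (B − U) + (M − B). A large first term can conceal a negative second term, and only measuring B separates them.

To predict that enlargement removes any loss, you must assume that surface is limiting. That is likely, but unproven. Co-anchored fluorescent reporters each become less abundant, and enzymes probably do too, yet overloaded insertion or trafficking could also cause this. Moreover, the known penalty, which can exceed half the yield, occurs in prodeoxyviolacein-producing yeast whose droplets are already enlarged. Findings vary between labs, and for leaf squalene, combinations can equal or slightly exceed single fusions. You therefore need to measure M − B, adapting the yeast procedure.

1. Anchor the enzyme with the most hydrophobic substrate first, usually the last one.
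2. Remove one arm of the Erg1 or Tgl1 hairpin, retaining the hinge with its proline and positive residues, which anchoring requires. Fuse it at a tolerated terminus.
3. Point enzymes with hydrophobic substrates inward and those with water-soluble substrates toward the cytosol, since facing inward can stop their production. Screen the remaining enzymes individually.
4. Check that these yeast anchors work in leaves. Use microscopy for location, then treat gentle lysates with proteinase K and blot. Inward cargo should survive and outward cargo should disappear.
5. Measure U, B and M side by side in triplicate, with matched promoters and gene doses. If M is below B, blot the key enzyme in both to see whether its level dropped.

Build the plan around one fusion, and accept further anchors only if M exceeds B.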